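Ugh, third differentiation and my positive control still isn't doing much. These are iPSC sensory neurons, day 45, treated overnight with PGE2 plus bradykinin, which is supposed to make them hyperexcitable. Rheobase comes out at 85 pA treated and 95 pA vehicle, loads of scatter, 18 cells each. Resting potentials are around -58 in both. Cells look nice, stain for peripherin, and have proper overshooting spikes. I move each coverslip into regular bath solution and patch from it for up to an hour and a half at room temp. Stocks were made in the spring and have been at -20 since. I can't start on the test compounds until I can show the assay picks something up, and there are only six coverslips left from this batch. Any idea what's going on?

Most likely the effect is washing off. Sensitization by PGE2 and bradykinin largely reverses within minutes to tens of minutes, and overnight exposure can desensitize the receptors. Plot your existing rheobases against time in the bath, as low values early on would support washout.

I'd use the six coverslips this way:

- On two untreated ones, record a stable baseline, then perfuse fresh 1 µM PGE2 plus 1 µM bradykinin for five minutes and retest with the drugs present. Pairing removes much of the scatter. Hold at -60 mV and also measure ramp rheobase, ramp spike count and spikes at one to four times baseline step rheobase. These depend on sodium channels staying available, so they can shift more than step rheobase. Only the first cell per coverslip is naive.
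- Use one for a vehicle time control, since excitability drifts after break-in.
- Save three to repeat whatever works.

Old stocks are the next suspect, especially if repeatedly thawed, so replace both now. Warm the bath to about 32 °C if you can.

If fresh drugs do nothing, the cells may lack the receptors or signaling at day 45, which peripherin won't tell you. Try 10 µM forskolin to bypass the receptors, or 10 µM XE991 to block M-current. Either could show that the assay detects increased excitability, though you'd still need a mediator response, perhaps from older cultures, if your compounds target that pathway.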